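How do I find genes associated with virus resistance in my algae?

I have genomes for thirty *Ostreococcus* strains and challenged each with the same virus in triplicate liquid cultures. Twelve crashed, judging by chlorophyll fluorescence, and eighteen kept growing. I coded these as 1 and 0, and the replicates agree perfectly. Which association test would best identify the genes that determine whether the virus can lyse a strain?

Check your zeros before choosing a test. Strains that survive in liquid can still clear in soft agarose, however consistent the replicates, so your resistant group may mix different phenotypes. Retest all thirty in both formats with shared starters, lysate and conditions, since occasionally only liquid shows lysis. For plates, put duplicate 3 µl spots on cells in 0.15% agarose and score after a week. Repeat mismatches with dilutions, looking for individual plaques. Then run associations separately for plate and liquid lysis, flagging reproducibly discordant strains as assay-dependent.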